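Sister astrocytes still sit side by side in mouse cortex after division has nearly stopped. Pairs separate more slowly with age, and some probably never part, so counting them as fresh divisions greatly exaggerates late proliferation.

LC3, a marker of cellular recycling, can err the other way. Recycling both makes and destroys it, so in already active cells a stimulating drug can lower it. Both counts, I note, depend on departures as well as arrivals.

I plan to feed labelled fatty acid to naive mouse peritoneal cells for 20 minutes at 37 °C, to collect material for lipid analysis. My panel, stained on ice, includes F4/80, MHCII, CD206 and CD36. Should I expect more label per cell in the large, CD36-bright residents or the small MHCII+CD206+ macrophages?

I would be guessing a rate from one location's contents, and whatever leaves quickly looks scarce. Surface CD36 corresponds to the pairs or the LC3, with internalisation probably the exit, so I could underrate the dimmer cells.

In fact, the small subset stains lower yet takes up more BODIPY C16, a fluorescent fatty acid, and MHCII-high cells gain surface CD36 within 20 warm minutes. Their CPT1A, mitochondrial potential and Cd36/Pparg transcripts all point the right way. I'll expect more label in them, and first measure the gap with 5 µM BODIPY C16 for 20 minutes at 37 °C, pairing subsets within each mouse.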